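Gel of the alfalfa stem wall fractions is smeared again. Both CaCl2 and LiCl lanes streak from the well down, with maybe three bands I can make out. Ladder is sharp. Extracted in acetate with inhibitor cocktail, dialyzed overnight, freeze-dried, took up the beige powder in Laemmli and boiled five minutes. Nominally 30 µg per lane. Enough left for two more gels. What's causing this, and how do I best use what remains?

My best bet is pectin and oxidized phenolics, which survive dialysis and concentrate on drying. Residual salt comes next, especially if lanes spread sideways. Proteolysis is less likely, since it smears downward rather than from the well.

Clean up half of each fraction, even if already in Laemmli. Extract with Tris-buffered phenol against 0.7 M sucrose buffer, pH 8, containing DTT. Precipitate the upper phenol phase overnight at −20°C with five volumes of 0.1 M ammonium acetate in methanol. Wash twice with 80% acetone, dry briefly, and dissolve in Laemmli at 70°C for ten minutes.

Run two loads, threefold apart, beside a little untreated sample. Sharper bands confirm contamination, so clean the rest. If lanes are clear but faint, your 30 µg was probably an overestimate, so silver stain that gel.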